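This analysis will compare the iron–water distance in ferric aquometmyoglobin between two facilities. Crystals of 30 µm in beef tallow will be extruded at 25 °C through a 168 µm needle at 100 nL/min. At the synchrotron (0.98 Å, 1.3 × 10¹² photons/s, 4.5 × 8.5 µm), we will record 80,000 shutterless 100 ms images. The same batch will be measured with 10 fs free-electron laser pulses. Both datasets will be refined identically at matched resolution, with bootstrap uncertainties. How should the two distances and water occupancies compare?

The comparison depends on whether the iron is still ferric while it is being measured. X-rays generate electrons that reduce ferric haem at doses of roughly tens of kilograys, well below those that spoil diffraction.

At 100 nL/min through a 168 µm needle, the stream moves at about 75 µm/s, or 7.5 µm per image. Each part of a crystal therefore spends roughly 60 to 110 ms in the beam, depending on the beam's orientation. The flux density is about 3 × 10¹⁰ photons/µm²/s, giving a rough dose of 1 MGy in that time. This is tens of times the dose needed for substantial reduction, so most of the diffraction will come from material already affected. Collecting 80,000 images does not dilute the dose, because every crystal receives a similar exposure.

Ferrous myoglobin binds water poorly and is normally five-coordinate. At 25 °C, the water can leave and the iron can move out of the haem plane well within one exposure. By contrast, a 10 fs pulse ends before these atoms can move appreciably.

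Identical refinement and bootstrapping will describe the precision of the difference but will not remove its cause. We will inspect omit maps, leave the iron–water distance unrestrained, and interpret occupancy alongside B factors. If the density is very weak, we will not quote a bond length. Approaching the ferric structure at the synchrotron would require roughly a hundredfold lower dose, ideally checked by a dose series or optical spectroscopy.

The laser data should show a nearly fully occupied water at about 2.1 to 2.2 Å from the iron. The synchrotron data should show lower occupancy and a longer apparent distance, or no coordinated water at all. We will read that difference as photoreduction and take the laser structure as the ferric reference.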